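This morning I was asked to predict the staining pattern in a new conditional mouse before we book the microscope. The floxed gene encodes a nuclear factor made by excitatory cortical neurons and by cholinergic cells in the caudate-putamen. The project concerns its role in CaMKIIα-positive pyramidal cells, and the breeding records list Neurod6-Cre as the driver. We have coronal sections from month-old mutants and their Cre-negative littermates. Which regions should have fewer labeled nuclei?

Most people would start by predicting cortical loss with an unchanged striatum, and I agree. I would expect otherwise with BAC Camk2a-iCre, which also targets most striatal cholinergic interneurons and can remove 80–90% of the positive striatal nuclei for a gene like this.

Our driver is Neurod6-Cre, whose forebrain activity is in pallial excitatory neurons. The cholinergic interneurons come from a different lineage. I will count labeled nuclei per square millimeter in matched sections as usual, expecting the cortical count to fall and the striatal count to hold.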